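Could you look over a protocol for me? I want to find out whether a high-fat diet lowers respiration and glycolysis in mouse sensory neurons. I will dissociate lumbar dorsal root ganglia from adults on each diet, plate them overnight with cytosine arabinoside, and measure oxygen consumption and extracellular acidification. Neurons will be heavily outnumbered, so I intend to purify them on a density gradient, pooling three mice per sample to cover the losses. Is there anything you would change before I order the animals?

I would find out whether you need the gradient before tripling your order. In overnight adult rat cultures with the same drug, about nine cells in ten are non-neuronal, yet wells depleted of neurons give little of either signal. The larger size of neurons is the likely reason, but your choice will rest on measured rates whatever the explanation. Mice may differ from rats, so start with this pilot.

1. Plate unpurified cells from each mouse into several sister wells.

2. Shortly afterward, wash a few of those wells repeatedly with medium. Neurons attach less firmly than the other cells, so most should lift away. Prepare washed wells from both diets, because fat feeding could alter glial metabolism while leaving cell proportions unchanged.

3. The following day, measure oxygen consumption and acidification in washed and mixed wells on one plate.

4. Stain with NeuN and DAPI. Subtract neurons from total nuclei to obtain each well's non-neuronal count, and confirm that washing removed most neurons.

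5. For each readout and diet, calculate a scaled rate: washed-well rate × (non-neuronal count in the mixed well ÷ non-neuronal count in the washed well). Divide it by the mixed-well rate for an approximate non-neuronal share.

6. Express mixed-well rates per total nuclei and check that both diets yield similar neuron fractions. If neurons supply nearly everything, slipping from 10% to 8% neurons would mimic a metabolic loss of about a fifth.

Then set the share against the diet effect. Suppose the other cells supplied a twentieth of the control signal. Even shutting them down entirely could not produce a fall of a quarter. If they supplied half, they easily could, and you should then try enrichment or describe the result as a mixed-culture effect. If their share is too small to explain the difference between diets, drop the gradient and order mice for unpurified cultures.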